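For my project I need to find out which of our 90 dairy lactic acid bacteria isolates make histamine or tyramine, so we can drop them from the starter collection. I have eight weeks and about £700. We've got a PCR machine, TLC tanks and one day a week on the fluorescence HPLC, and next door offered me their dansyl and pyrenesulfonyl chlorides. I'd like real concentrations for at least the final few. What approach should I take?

I'd screen all 90 by dansyl TLC, then check the keepers by PCR and HPLC. Skip pyrenesulfonyl chloride, which can give several histamine peaks.

- In weeks 1 to 4, subculture twice in MRS or M17 with 0.1% each of histidine and tyrosine disodium salt, plus 0.005% pyridoxal phosphate, then grow for four days. Dansylate supernatants (pH 9.5, 40 °C, 45 minutes) and run on silica in 4:1 chloroform:triethylamine. Include standards, uninoculated broth and known producers.
- In weeks 5 and 6, test negatives with published hdcA and tdcA primers, dropping carriers.
- In week 7, quantify about ten finalists in duplicate, with spikes, leaving a week spare. Dansyl histamine fluoresces weakly, so trial it early and use 254 nm absorbance or OPA if needed.

Allow roughly £200 each for TLC, PCR and media, and £100 for HPLC.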